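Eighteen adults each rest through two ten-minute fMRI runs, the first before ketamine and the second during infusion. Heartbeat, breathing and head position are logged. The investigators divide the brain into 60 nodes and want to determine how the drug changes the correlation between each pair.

Ordinarily, one regresses out physiological or tissue signals. Even good recordings leave shared artefact, so xᵢ = sᵢ + a. With unit-variance neural signals correlated at ρ, and independent artefact of variance v,

r = (ρ + v)/(1 + v).

Raising v can therefore raise r while ρ falls. Accordingly, ketamine's apparent increases can give way to decreases once noise identified by spatial independent component analysis (ICA) is also regressed out.

Because ICA may remove some s, report pipelines with and without it. Add phase-randomised ICA and physiological regressors to the tissue model. If increases persist, regressor count does not explain the reversal.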